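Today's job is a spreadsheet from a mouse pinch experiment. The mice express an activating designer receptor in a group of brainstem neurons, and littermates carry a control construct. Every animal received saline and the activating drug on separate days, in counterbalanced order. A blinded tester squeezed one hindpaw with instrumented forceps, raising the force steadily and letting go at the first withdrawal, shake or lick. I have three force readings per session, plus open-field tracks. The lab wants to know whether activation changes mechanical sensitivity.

Most people would begin by averaging the readings and comparing thresholds between saline and drug, and I think that is right here.

Pinch data can mislead when a clip stays on and the score is the amount of licking. A strongly responding mouse may then spend its time shaking the paw, lick less, and appear to be in less pain. That requires a stretch of time in which one behavior can crowd out another. Our tester let go at the first reaction, and a shake ended the trial just as a lick did. Whichever the mouse did first, the force was recorded. I have no reason to time the behaviors separately for this question.

My steps are the ordinary ones.

1. I will check the forceps calibration, the units and the animal identifiers, and flag any trial that reached the safety cutoff without a reaction. Such readings are lower bounds, and if they are common I will need an analysis for censored values.
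2. I will average the three readings in each session, so that every mouse contributes one saline threshold and one drug threshold.
3. I will subtract saline from drug for each mouse and plot the paired values, looking for any effect of testing order.
4. I will compare those differences between receptor mice and control littermates, using Welch's t test if the distributions look reasonable. This separates activation from any effect of the drug itself.
5. I will check the open-field tracks, because a sedated or clumsy mouse can be slow to pull away.
6. I will report the effect in units of force, with a confidence interval and the number of mice.

A threshold that falls relative to controls means greater mechanical sensitivity. One that rises, with movement intact, means less. I will word the conclusion in terms of threshold, since that is what we measured.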